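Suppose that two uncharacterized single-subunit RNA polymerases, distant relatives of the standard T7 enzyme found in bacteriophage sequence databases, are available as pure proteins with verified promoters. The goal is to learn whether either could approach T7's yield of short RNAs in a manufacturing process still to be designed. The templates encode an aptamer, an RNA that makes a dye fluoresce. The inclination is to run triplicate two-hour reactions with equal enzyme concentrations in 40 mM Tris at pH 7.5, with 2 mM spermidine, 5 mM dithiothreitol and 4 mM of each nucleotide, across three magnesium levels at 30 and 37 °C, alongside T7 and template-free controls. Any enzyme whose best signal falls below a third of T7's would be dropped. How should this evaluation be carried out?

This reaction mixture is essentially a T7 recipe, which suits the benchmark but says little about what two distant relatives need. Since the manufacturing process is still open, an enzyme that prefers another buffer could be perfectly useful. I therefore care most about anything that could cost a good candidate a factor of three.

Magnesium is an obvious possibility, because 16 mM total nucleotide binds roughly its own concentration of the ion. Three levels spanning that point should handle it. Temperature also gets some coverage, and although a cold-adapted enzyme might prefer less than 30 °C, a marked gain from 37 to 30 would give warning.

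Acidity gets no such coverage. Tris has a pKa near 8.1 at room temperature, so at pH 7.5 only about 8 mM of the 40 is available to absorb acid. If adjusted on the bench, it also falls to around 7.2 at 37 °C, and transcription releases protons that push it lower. Would that drift hurt these enzymes or help them? They are uncharacterized, and distant kinship with T7 cannot settle the matter. Triplicates at one pH would merely repeat any handicap. What has been found experimentally with such polymerases, and the recipe could never tell me, is that certain ones perform best close to pH 6.5. Their output can be several times lower at 7.5 and still poor at 7, enough to put a useful enzyme under the cutoff. That knowledge rests on very few enzymes, but adding reactions at 6.5 is a cheap way to find out.

I would make pH the first variable, testing both candidates and T7 in half-unit steps from 6 to 9, with MES replacing Tris at the acidic end. Each pH should be measured in the full mixture at reaction temperature, and products should be diluted into a shared neutral dye buffer so that brightness is comparable. After tuning magnesium and temperature at each enzyme's best pH, I would apply the cutoff. I cannot predict the winner, but rejection at 7.5 alone would be unsafe.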